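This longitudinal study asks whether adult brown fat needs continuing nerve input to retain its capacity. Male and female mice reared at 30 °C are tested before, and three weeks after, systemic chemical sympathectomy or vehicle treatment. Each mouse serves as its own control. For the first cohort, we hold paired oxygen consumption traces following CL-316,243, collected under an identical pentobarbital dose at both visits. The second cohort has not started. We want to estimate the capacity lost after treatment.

The primary estimate will come from the second cohort, which will be awake at both visits. Pairing cannot cancel an anesthetic effect that changes with treatment. After sympathectomy, mice probably cannot offset pentobarbital's depression of the heart and lungs, so their response could fall with no change in fat. Support for this is limited, and we will examine it by comparing the cohorts descriptively.

Each visit will comprise weighing, about 90 minutes of solitary acclimation at 33 °C, a saline injection to assess handling, a fixed settling interval, and 1 mg/kg subcutaneous CL. Induced energy expenditure will be the 40–180 minute mean minus settled baseline, provided that window excludes injection spikes. We will fit `change in induced expenditure ~ treatment * sex + body mass`, report contrasts by sex, and inspect activity.

Afterward, we will measure basal and CL-stimulated respiration in collagenase-digested brown fat, along with depot mass, UCP1, and respiratory chain proteins. If these are normal, any whole-animal decline will be assigned to causes outside the tissue.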